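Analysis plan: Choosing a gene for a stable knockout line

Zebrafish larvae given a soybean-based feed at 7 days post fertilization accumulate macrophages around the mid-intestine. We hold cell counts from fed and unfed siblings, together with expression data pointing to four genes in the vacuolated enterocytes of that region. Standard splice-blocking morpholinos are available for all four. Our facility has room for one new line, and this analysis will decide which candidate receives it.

These counts arise from a response that begins a week after fertilization, when morpholino injected into eggs has largely worn off. Ranking candidates in injected fish could therefore discard the right gene.

We will instead immerse larvae in 20 µM unmodified morpholino from day 6, feed after 24 hours, and maintain exposure until scoring. The specialized enterocytes take up oligo by pinocytosis, and enough avoids endosomal trapping to give partial knockdown without a carrier.

1. Each effect will be calculated as the fed-minus-unfed count with control oligo, less the same difference with targeting oligo. Only the uptake segment will be scored.
2. Because few targets have been tested this way, we will measure each knockdown. Using fluorescein-tagged oligos, we will pool 50–100 intestines, sort positive cells, and compare them with tagged-control cells by quantitative RT-PCR. Whole larvae would dilute the change.
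3. Hits will require a second independent oligo, a dose response, and normal intake and transit of food containing fluorescent microspheres.

The strongest confirmed hit gets the line. Negative candidates remain unresolved, since residual protein may suffice.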